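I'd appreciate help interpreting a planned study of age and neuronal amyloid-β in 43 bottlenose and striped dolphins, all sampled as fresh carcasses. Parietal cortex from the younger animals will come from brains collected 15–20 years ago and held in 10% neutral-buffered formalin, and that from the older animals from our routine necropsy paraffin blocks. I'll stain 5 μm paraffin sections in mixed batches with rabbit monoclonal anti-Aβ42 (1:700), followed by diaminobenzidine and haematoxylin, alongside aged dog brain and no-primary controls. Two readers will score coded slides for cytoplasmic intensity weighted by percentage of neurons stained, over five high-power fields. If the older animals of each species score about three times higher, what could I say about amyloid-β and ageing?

Your two groups differ in how their tissue was kept as well as in age. As you describe it, the younger brains have spent 15–20 years in formalin, whereas the older animals' tissue was presumably fixed for days or weeks and then embedded. Antigens are comparatively stable inside a paraffin block. In wet storage, cross-linking and chemical modification continue, and the buffer can eventually acidify, so antibody binding often falls substantially.

Could that produce a threefold difference? It would only need to turn moderate staining into weak staining and push a third of the positive neurons below detection, because your score multiplies intensity by percentage. That is quite plausible for a modest cytoplasmic Aβ42 signal after so long, and it acts in exactly the direction you would attribute to ageing. Formic acid or heat retrieval may recover some signal, but you cannot assume that it restores equality.

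Your controls would not expose this. The dog brain shows that the staining run worked, and the no-primary slides reveal detection background and pigment such as lipofuscin. Mixed batches and coded reading cannot undo a difference already in the tissue. Finding the same pattern in both species doesn't help either, because both share the same storage split.

You could therefore say that the routinely processed blocks stained about three times more strongly, but you could not conclude that neuronal amyloid-β rises with age. Prolonged fixation would probably account for part of the gap and could account for all of it, and statistical adjustment cannot separate two completely confounded factors. Before staining, look for blocks embedded at the younger animals' original necropsies, or obtain other young animals with routine fixation. Comparing original blocks with long-stored wet tissue from the same brains would measure the loss. Failing that, restrict the age analysis to the range covered by your routine blocks.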